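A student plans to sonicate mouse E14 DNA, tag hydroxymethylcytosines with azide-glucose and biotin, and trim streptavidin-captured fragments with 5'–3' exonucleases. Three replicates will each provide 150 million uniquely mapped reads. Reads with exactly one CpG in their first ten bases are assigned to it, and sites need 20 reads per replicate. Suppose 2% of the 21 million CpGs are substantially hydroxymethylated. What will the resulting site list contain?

Let's put the true sites on the board first. Two percent of 21 million is 420,000, so 150 million reads allows roughly 350 per site. Even if only a quarter are correctly trimmed and assigned, we average about 90, comfortably above 20.

Could chance starts reach that threshold? If we scatter every read across roughly 2.5 billion bases, we get 0.03 starts per base per strand. With a ten-base window on each strand, a CpG collects about 0.6 reads. We would need a thirtyfold excess in every replicate, so general background contributes almost nothing.

Capture does concentrate poorly trimmed fragments near real sites. However, spreading even all 350 reads over a few hundred bases on either side gives a neighbouring CpG only about five. False calls should therefore be largely confined to the surroundings of very strong sites or clusters.

We also lose some real sites, because closely spaced CpGs fail the single-CpG rule and an upstream tag can shield those behind it.

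We should get a list dominated by genuinely hydroxymethylated CpGs, plausibly a few hundred thousand. It will favour well-modified, reasonably isolated sites, underrepresent weak or tightly clustered ones, and contain only a small minority of bystanders.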